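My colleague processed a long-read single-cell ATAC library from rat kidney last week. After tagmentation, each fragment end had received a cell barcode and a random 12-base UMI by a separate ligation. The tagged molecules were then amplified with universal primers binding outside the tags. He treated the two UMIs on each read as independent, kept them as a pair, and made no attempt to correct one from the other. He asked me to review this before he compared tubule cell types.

Independence is a poor assumption when a single-adapter Tn5 library gets its tags from primers during droplet PCR. In that design, a strand's complementary adapters probably pair, allowing an untagged 3′ end to copy the barcode and UMI from the other end. Most dual-barcode reads then carry matching UMIs, which can correct each other.

In this library, however, the UMIs were attached by separate ligations. Both ends had their own tags before amplification began, and the universal primers brought no new ones. His assumption is right, and the ordinary workflow can proceed.

1. Extract the tags at both ends and reverse-complement one so that they read in the same direction.
2. Assign the cell barcodes, allowing for sequencing errors. Both should identify the same cell, so set aside irreconcilable pairs as possible chimeras.
3. Align the inserts and record their insertion coordinates. Order each UMI pair by genomic position, so that reads from opposite strands can be compared.
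4. Keep the two UMIs as separate labels. For uniformly random 12-base tags, the probability of identity is 4^(−12), about one in 17 million. Merging them into a consensus would corrupt both.
5. Group duplicates by cell barcode and insertion coordinates, with the UMI pair as supporting evidence. To correct an error in a UMI, compare it with the UMI at the same end of other reads from that molecule.
6. Count unique fragments per cell and continue to the cell-type comparison.

As a routine check, he can plot the edit distances between the UMIs within reads. The distribution should resemble that of shuffled pairs, with a broad peak around 7–8. A sizable peak at zero would be unexpected with this chemistry and would warrant looking for a fault, such as a script extracting the same end twice. I told him that his handling of the UMIs needed no change.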